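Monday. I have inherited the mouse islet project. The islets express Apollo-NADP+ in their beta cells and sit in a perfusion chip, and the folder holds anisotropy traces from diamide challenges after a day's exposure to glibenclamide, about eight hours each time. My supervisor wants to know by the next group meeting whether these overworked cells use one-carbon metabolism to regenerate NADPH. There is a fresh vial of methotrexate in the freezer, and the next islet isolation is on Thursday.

Ordinarily I would incubate inhibitor and stressor together and compare recovery speeds, but that could hide a real contribution. Given hours, methotrexate can inhibit NAD kinase as well as folate cycling. If stress normally expands the NADP+ pool, I might prevent that expansion and have no surplus left to see. Cutting everything to one hour won't help, since the islets may not have adapted by then.

So I will keep all eight hours of glibenclamide and introduce methotrexate or vehicle with one hour to go. Other islets will get methotrexate throughout, and I need unstressed ones with and without it.

My main number will be anisotropy at the end of washout minus anisotropy just before diamide. I'll leave the fitted plateau free and time each islet to half of its own recovery. Folate dependence should show as a lower plateau in the late-addition group, probably with no detectable slowing.

This schedule comes from zebrafish, so Thursday is a pilot to establish mouse timing and dose. The kinase idea stays a hypothesis until I measure NADP pools.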